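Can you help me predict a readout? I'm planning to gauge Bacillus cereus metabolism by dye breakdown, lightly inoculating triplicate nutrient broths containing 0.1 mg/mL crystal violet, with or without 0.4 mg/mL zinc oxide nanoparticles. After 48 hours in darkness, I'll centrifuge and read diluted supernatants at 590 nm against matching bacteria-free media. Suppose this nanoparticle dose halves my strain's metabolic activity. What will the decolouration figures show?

Your prediction depends on the bacteria growing in both sets of flasks. The matching bacteria-free media should account for dye adsorbed by the zinc oxide, and darkness makes photocatalysis negligible. But those blanks would look perfect even if the inoculum died on entering the broth, so the step to examine is putting a small number of cells into this much crystal violet.

Crystal violet is a cationic antibacterial dye that is especially effective against Gram-positive organisms such as Bacillus cereus. MacConkey agar uses just 1 µg/mL, alongside bile salts, to suppress them, and inhibitory concentrations for Bacillus are typically a few µg/mL or less. Your 0.1 mg/mL is 100 µg/mL, or about 245 µM. To escape inhibition, your strain would need roughly tens of times the usual tolerance, or nearly all the dye would have to be bound up. Nutrient broth and a light inoculum won't bind that much, and zinc oxide is unlikely to either. Any spores might survive, but they would be unlikely to grow out. Toxic breakdown products hardly matter, since the parent dye should stop the culture first.

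I expect decolouration close to zero both with and without nanoparticles, with perhaps a few percent of scatter and both sets still deep violet. The halving of metabolism would be invisible, and you could wrongly conclude that zinc oxide has no effect. Before running it, compare growth with and without dye by plate counts, which would also reveal an unusually tolerant strain. For the measurement itself, I would grow the cells with and without zinc oxide in dye-free broth, then take a short initial-rate reading with resazurin, using particle-matched blanks and viable counts. If you need decolouration specifically, choose a dye and concentration shown not to slow growth, and follow a time course, since a 48-hour endpoint needn't scale with metabolic rate.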